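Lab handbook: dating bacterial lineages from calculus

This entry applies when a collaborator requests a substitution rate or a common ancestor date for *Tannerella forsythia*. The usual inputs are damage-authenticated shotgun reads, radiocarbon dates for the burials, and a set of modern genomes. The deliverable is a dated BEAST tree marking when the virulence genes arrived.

The customary route dates SNPs called against one reference. That also admits *Candidatus* Tannerella abscondita, a sister species without prtH or forsylisin, distorting the clock and suggesting a false virulence gain.

1. Assemble and bin samples individually, because mapping cannot establish identity.
2. Add ancient and modern genomes from throughout the genus, because named species omit cryptic relatives.
3. Cluster at 95% average nucleotide identity and confirm the clades, to separate species.
4. Remap competitively and exclude mixtures, which create false SNPs.
5. Test temporal signal and date each species separately, so that rates describe change within it.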